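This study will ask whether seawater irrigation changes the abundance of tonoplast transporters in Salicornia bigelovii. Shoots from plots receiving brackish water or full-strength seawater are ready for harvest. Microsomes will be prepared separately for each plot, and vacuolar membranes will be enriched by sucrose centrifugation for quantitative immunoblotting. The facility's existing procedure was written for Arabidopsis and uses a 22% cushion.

The collection window will be fixed only after tonoplast has been located under both irrigation regimes. Its expected density is 1.11–1.13 g/mL (26–31% sucrose by weight), so the existing cushion, at 1.09 g/mL, would let most through. Because that range is inferred from fraction positions, our measurements will take precedence.

Homogenization buffers will match sap osmolality, with EDTA and magnesium held constant. Microsomes will be separated on continuous 20–45% gradients at 100,000 × g and 4°C for 14 hours. Twelve equal fractions will be read by refractometry, and density at 20°C calculated as 0.998 + 0.0038w + 0.000017w², with w as percent sucrose.

Each fraction will be probed for V-ATPase, P-type H⁺-ATPase, PsbA, and endoplasmic reticulum and mitochondrial markers. We will report its proportion of total V-ATPase alongside signal per milligram, since enrichment alone can conceal poor recovery.

Preparative steps will lie just outside the measured peaks of both treatments. Transporter abundance will be compared in membranes from the intervening interface, with upper bands and pellets retained until recovery is confirmed.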